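A faint oxidised band would have persuaded me that little of the enzyme PTEN was oxidised. But I read that S-nitrosocysteine produces an oxidised form which a common antibody barely detects, probably because its binding site is masked. The protein drops off the blot, and oxidation is underestimated.

Counting astrocytes by the marker S100B has a similar weakness. At the sides of the mouse corpus callosum, many of these brain cells lack it, so a shift between subtypes can pass for a change in number. Each time, one recognisable variety is being trusted to represent the lot.

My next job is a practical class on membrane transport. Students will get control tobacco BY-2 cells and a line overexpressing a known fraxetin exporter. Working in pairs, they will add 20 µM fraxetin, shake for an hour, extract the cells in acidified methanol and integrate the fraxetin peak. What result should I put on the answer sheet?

That peak is also one variety representing the lot. It corresponds to the visible PTEN or the marked astrocytes, and what escapes is fraxetin with sugar attached. Control cells convert roughly 60% in an hour and keep nearly all the products, so the class will miss most of what their cells hold.

My reading gets me only as far as an undercount. It is a separate fact, with no proven explanation, that exporter cells can contain more free fraxetin even as their far bigger glycoside store falls severalfold. The students may well get a taller peak and label my exporter an importer.

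I'll have them save the medium too, and assay both fractions before and after β-glucosidase, once I've confirmed that hydrolysis is complete. They can convert to moles per flask, check the sum against the dose, and calculate the share in the cells. The sheet will say: "Free fraxetin may rise, but counting parent plus conjugates, expect less in exporter cells and more in their medium."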